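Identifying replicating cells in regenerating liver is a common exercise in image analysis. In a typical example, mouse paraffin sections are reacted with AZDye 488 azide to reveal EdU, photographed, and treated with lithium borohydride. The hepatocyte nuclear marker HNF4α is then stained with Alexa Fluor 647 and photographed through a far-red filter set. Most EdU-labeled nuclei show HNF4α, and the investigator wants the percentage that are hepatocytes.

A hasty verdict that this overlap is leftover EdU would discard a valid result. Clicked AZDye 488 does outlast borohydride, and it creates false positives when a later marker is imaged in the same green channel. Here, however, HNF4α is recorded in far-red, well separated from the lingering signal. Score the images in the ordinary way. Align the rounds, segment the nuclei, and threshold each channel against its negative control. Then divide the number of double-positive nuclei by the number of EdU-positive nuclei and multiply by 100.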